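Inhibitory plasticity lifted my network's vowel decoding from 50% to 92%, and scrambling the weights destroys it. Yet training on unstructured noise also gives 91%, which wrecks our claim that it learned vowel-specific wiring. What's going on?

Most likely the plasticity has put the network into a good operating regime, and the vowel-specific claim has to go. Inhibitory rules typically adjust each cell's inhibition to match its excitation, which prevents saturation and synchronous bursts. Differences between vowels already present in the inputs then become readable, and noise can drive that adjustment as well as vowels can.

Scrambling doesn't test specificity, because it can also destroy each cell's balance, leaving some cells silent and others overactive. It shows that those particular weights need their placement, but not that good decoding needs learned wiring.

To test that, take a never-trained random network and scale its inhibitory weights to match the trained excitation/inhibition balance. Draw from the initial distribution, since sampling the trained one repeats the scramble. If its firing statistics differ from the trained network's, adjust the scale until they agree. Accuracy near 92% would mean that the right overall balance is enough.

Also shuffle inhibitory weights only among the synapses onto each cell, preserving its total. Then try giving every inhibitory synapse the trained mean. If uniform weights work, overall inhibitory strength is enough. If only the within-cell shuffle works, the network learned per-cell balance. If all these fail, finer structure matters, perhaps inhibition matched to each cell's input channels, which noise could also teach. Freeze plasticity during testing, refit the decoder for every condition, and compare rates, silent fractions and synchrony across about ten matched seeds. A scrambled network tested with the old decoder would fail regardless.

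A less likely possibility is that specific learning exists but the task is too easy to reveal it. Add background noise or use closely spaced formants until accuracy is around 70%, then train separate networks on two vowel sets and test each on both, alongside a noise-trained network matched for input rate. Specificity predicts that each does best on its own set. Also confirm that plasticity was off when you tested the noise-trained network, or it could have learned the vowels then.

If no such advantage appears, report that inhibitory plasticity improves vowel decoding without requiring exposure to vowels, and put the noise result in the main figure. Decode directly from the inputs too, since that tells you whether the network improves separability or just stops obscuring it.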